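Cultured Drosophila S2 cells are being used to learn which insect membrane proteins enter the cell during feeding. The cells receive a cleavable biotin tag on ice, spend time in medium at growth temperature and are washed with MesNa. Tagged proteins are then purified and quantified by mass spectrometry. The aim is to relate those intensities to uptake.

Suppose fraction f enters. Then 1 − f stays outside, where fraction r survives stripping. Beads collect f + r(1 − f), so the share falsely appearing internal is r(1 − f) / [f + r(1 − f)].

Both quantities vary between labs. Against unstripped totals, measure r in never-warmed, stripped cells and f from the increase with warming. If the share matters, mask intact cells with free streptavidin, wash thoroughly before lysis, and subtract an identically treated cold control from each peptide. Masking is not widely tested, so check that internal staining survives.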